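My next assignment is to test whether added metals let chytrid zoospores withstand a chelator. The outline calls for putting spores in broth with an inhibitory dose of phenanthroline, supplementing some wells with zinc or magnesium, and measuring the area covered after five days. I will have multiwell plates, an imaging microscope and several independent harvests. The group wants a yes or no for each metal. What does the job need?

A yes could come from that outline, but a no would be premature. In *Batrachochytrium salamandrivorans*, five days in broth with 20 µM phenanthroline leave no detectable sign that zinc or magnesium helps. Their benefit appears afterwards, as partial recovery in plain medium. Above all, I need a reading after the chelator comes off.

For each harvest I'll prepare solvent alone, metal alone, chelator alone and the combination. Metals go in from the start, at 100 µM ZnCl₂ or 20 mM MgCl₂. I won't raise the zinc, since it then precipitates or impairs growth.

I also need several chelator doses, beginning with 4, 20 and 100 µM. In *B. salamandrivorans*, the lowest allows recovery without help, the highest allows none by day 9 even with metal, and only the middle one separates the groups. That benefit is known from a single strain and is absent in *B. dendrobatidis* at 20 and 100 µM. I must check our culture, which may have no informative dose.

On day 5 I'll take images, then give every well the same change to plain medium, 1 mL in a 24-well plate, however inactive it looks. Another set of images will tell me whether the spores stayed behind. On day 9 I'll image with unchanged settings and make sure any extra area is developing sporangia and not precipitate. That timing works, though it isn't known to be the best.

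At each time I'll compare the combination with chelator alone, using a beta mixed model that accounts for harvest and correcting for multiple comparisons. A late gap won't distinguish better survival from faster regrowth.

If both groups regrow equally, I'll increase the chelator, and if neither regrows, I'll reduce it. If there is still no gap, I'll report no detectable benefit under our conditions. If the metal wells lead only after the change, I'll report improved recovery and keep that phase in the assay.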